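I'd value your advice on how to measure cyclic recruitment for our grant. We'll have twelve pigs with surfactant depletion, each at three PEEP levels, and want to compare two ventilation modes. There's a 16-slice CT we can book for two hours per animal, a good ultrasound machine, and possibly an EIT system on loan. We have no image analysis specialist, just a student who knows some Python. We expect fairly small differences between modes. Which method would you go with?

I'd use dynamic CT during uninterrupted ventilation, because it measures collapse directly and breath holds can hide differences between modes.

Acquire about three breaths at each of three fixed levels, using the fastest rotation. Report the expiratory minus inspiratory fraction of lung mass between -100 and +100 HU. Your student can manage that with 3D Slicer and Python, hand-correcting the collapsed regions. Near the diaphragm, inspiration can carry denser lung into the slice and understate recruitment. This varies, so check the gradient across adjacent cine slices. Add whole-lung scans during holds to estimate slice motion at each setting, but don't use whole-lung values as a correction, since holds add recruitment.

Test both modes in every pig in randomised order, with a standard recruitment manoeuvre between conditions. Six conditions allow only about 15 minutes each, so do the lavage beforehand, and pilot repeatability to confirm twelve pigs suffice.

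EIT is a useful extra for continuous monitoring, but it infers recruitment indirectly. Ultrasound is too coarse for small differences.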